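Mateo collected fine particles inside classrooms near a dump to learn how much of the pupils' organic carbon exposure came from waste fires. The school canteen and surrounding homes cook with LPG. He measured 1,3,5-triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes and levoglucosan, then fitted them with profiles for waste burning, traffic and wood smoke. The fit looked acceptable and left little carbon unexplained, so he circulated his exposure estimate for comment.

The estimate needs another run with gas combustion in the base model. A natural gas profile will serve if none is available for LPG.

Gas burners add little organic carbon, but that carbon can be very rich in PAHs. Mateo's mass balance has to assign those PAHs elsewhere. If waste burning takes them, it gains roughly the gas carbon multiplied by F_gas/F_waste, where F is the PAH-to-carbon ratio. Triphenylbenzene is just one weighted observation and cannot prevent this. Leaving out a source worth a percent or two can thus add around half to the waste estimate, with almost the same R² and χ². His small unexplained remainder could be a symptom of that transfer.

He should compare all sources with and without gas, changing nothing else, and look for overpredicted triphenylbenzene in the original run. The size of the effect is poorly established, especially indoors, so he should report his own range. Gas should stay unless it explains little of every fitted marker.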